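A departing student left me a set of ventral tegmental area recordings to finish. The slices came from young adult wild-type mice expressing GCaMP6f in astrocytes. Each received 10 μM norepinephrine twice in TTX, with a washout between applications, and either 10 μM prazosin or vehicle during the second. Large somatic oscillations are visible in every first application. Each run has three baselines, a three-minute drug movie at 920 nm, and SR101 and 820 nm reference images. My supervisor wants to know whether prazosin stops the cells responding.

The standard approach is to count responding cells, and its weakness is that a small rise scores the same as a huge one. That matters with IP3R2 knockouts in this region, where most somata may still cross threshold on a low plateau. These mice are all wild type, though, and I am asking whether a receptor antagonist removes a response. Prazosin should nearly abolish it, so counting is suitable.

Labs differ over whether these astrocytes respond to norepinephrine at all, which everyone has to check in their own slices. Our first applications already settle that, and I can proceed normally.

1. I will outline expressing, SR101-positive somata on the reference images and keep the same cells for both applications.
2. For each application, I will take the mean fluorescence before norepinephrine as F0 and calculate (F − F0)/F0.
3. I will set onset at the moment the full field rises two standard deviations above its baseline mean. Where prazosin prevents any crossing, I will borrow the delay from that slice's first application.
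4. Within the next sixty seconds, I will call a soma responsive if it rises four standard deviations above its own baseline mean.
5. I will divide the second responder count by the first for each slice.
6. I will compare those ratios between prazosin and vehicle, accounting for slices that share a mouse, and include the routine amplitude and area summaries.

Somatic responses generally repeat well, and the vehicle slices will show whether ours did. If their ratio stays near one while the prazosin ratio approaches zero, I will take the result at face value. My report will say that prazosin blocks the somatic response in our preparation, implicating α1 receptors. The recordings already in hand are enough to answer the question.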